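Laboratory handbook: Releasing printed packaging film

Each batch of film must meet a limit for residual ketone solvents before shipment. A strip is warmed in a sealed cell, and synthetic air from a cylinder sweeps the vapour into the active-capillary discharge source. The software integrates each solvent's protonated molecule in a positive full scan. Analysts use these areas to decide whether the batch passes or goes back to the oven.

1. Humidify the carrier before measuring anything for release. Bubble about three quarters of the inlet flow through pure water and allow at least eight minutes. In very dry air, an m/z 29 ion, probably N₂H⁺, can protonate ketones with 320–350 kJ/mol to spare. MH⁺ then fragments almost completely without collision energy, so a contaminated batch could pass.
2. Record a blank from m/z 10. Water clusters at 37 and 55 show humid chemistry, whereas 29 with 30 and 32 shows that the gas is too dry.
3. Calibrate and measure at one constant humidity, because both sensitivity and fragmentation depend on it.
4. Repeat any batch measured dry. Do not substitute M + 30 peaks, since NO⁺ in the blank does not mean that adducts dominate.
5. Validate each new solvent, because this behaviour is established for only a few compounds. Compare its dry scan with collision-induced dissociation of MH⁺ from humid gas, near 20 V in argon. Matching major fragments support breakup after proton transfer.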